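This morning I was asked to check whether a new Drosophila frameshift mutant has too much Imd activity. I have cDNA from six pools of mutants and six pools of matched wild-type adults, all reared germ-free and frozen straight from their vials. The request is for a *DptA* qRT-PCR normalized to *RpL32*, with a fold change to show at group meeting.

Is there any reason to distrust Diptericin here? It can overlook a lost inhibitor six hours into a strong *Providencia rettgeri* infection, and for those samples I would choose *Attacin D*. But these flies were never challenged. Wild-type *DptA* should be far below full induction, so an increase has room to show. I'll run the assay as requested and report 2^(−ΔΔCt) against the wild-type pools. Since labs get mixed results with these readouts, I'll glance at the control Ct values to confirm that our baseline really is low.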